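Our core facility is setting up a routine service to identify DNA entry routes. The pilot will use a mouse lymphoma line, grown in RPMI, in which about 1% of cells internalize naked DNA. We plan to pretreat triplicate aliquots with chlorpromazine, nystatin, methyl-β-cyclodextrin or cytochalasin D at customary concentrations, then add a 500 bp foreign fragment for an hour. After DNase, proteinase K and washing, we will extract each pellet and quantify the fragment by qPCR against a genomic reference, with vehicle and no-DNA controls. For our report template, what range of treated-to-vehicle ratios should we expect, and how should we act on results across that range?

It is tempting to expect ratios between zero, for complete inhibition, and one, for no effect. But your qPCR measures all protected fragment in the pellet, and only about 1% of cells normally contribute, so small effects on the other 99% matter greatly.

Methyl-β-cyclodextrin extracts cholesterol, nystatin disrupts sterol-containing membranes, and chlorpromazine is a membrane-active amphiphile. All can injure cells at customary concentrations. If a drug let just another 2% of cells acquire a typical load, the ratio would be three, or two even with the native route completely blocked. Smaller leaks could cancel real inhibition and give one. DNase should clear fragment from cells that stay permeable, but cannot reach it in those that reseal. Conversely, losing the rare competent cells would mimic inhibition while barely changing your genomic reference.

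Reagent contamination is covered by your no-DNA control, and pellet size by the reference. Digestion should remove most surface DNA, but any residue comes from every cell and could set a substantial floor, which a no-DNA control cannot reveal. Triplicates will reproduce these biases faithfully. Noise matters too, since half a cycle is about 1.4-fold.

Your template should therefore accept ratios from near zero to severalfold above one, with no upper cap. I cannot predict where each drug will fall, and the risk of misassigning routes from the ratio alone is substantial. Run the pilot with two additions: a DNA-exposed control kept on ice to estimate the floor, and parallel flow cytometry with labelled fragment and a membrane-impermeant dye present during exposure.

Report ratios below vehicle scatter as inhibitor-sensitive uptake, which only suggests a route because these drugs overlap. Report those within it as no detectable net effect, and those above it as enhanced entry with no route assigned. At any ratio, report the result as uninterpretable if the drug increases leakage or cell loss, or if the vehicle signal is near the floor.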